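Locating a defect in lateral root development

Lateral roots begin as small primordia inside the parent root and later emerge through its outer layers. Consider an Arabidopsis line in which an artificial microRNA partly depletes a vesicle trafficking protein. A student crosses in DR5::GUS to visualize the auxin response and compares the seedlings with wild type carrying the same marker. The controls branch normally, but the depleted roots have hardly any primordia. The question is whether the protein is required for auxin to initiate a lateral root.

The answer must come from plants without the marker. Partial depletion can leave a tissue barely functional, so an insertion with no effect on wild type may be enough to stop development at an earlier stage. Putting the marker in both groups does not cancel an effect that occurs in only one.

From a segregating family, obtain plants with neither construct, DR5::GUS alone, the microRNA alone, and both. Grow them together, clear the roots, and count primordia and emerged laterals per unit length by morphology. Ask whether depletion has the same effect with and without DR5::GUS. If unmarked knockdowns make primordia that stall, the underlying defect is in progression, and something inherited with the marker has enhanced it.

Assess auxin response in unmarked roots through endogenous auxin-induced transcripts, and verify the phenotype with a second microRNA and a resistant rescue construct.

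There is no good estimate of how often reporters interfere, and DR5::GUS may prove neutral. Accept it for these conditions when marked and unmarked knockdowns match and still have primordia to lose.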